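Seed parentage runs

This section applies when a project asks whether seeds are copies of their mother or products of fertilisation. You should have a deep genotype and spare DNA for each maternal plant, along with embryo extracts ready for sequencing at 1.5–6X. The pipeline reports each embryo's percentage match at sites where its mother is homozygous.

Mismatches come from both paternal alleles and background error, and in some genotypes error alone can imitate outcrossing.

1. Include one to three fresh libraries per mother at embryo coverage, because relatives may have different baselines despite identical ploidy and kit.

2. Plot their match scores by mother, because pooling hides low scorers.

3. Give any low group its own fifth-percentile cutoff, because embryos resembling their mother's replicates show no evidence of foreign alleles.

4. Leave wholly failing families unclassified until their maternal replicates are run, because a borrowed cutoff cannot separate error from paternity.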